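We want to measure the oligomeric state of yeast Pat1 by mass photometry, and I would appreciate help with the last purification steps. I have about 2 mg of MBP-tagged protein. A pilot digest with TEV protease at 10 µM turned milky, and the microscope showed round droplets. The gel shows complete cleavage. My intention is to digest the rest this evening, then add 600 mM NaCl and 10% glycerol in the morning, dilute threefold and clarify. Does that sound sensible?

Please hold off on that digest. Pat1 condensates resist salt and glycerol and form below 1 µM, so your clarification could discard the protein. Arginine dissolves them, possibly by competing for contacts that salt leaves intact. Add it early, because day-old condensates need more than hour-old ones and may be unrecoverable.

The evidence comes from imaging a few proteins, so treat these amounts as starting points and measure your own yield.

1. Leave most of the stock tagged. Cleave small aliquots at 10 µM in 25 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP.
2. Within an hour of condensation, add pH-adjusted arginine to 0, 50, 100, 250, 500 and 750 mM, keeping protein concentration equal. Include high-salt and glycerol tubes.
3. Inspect each by microscopy, save an unspun sample, spin and run a gel. Divide the cleaved Pat1 band intensity in the supernatant by that in an equal unspun volume. Choose the lowest arginine concentration giving a ratio near one.
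4. With so little material, preferably cleave the batch in that concentration, after confirming that TEV still cuts. Keep arginine present through chromatography and clarification, or droplets may return.
5. If you would rather purify by condensation, first confirm that a trial pellet redissolves. Then cleave without arginine, pellet promptly, rinse briefly and resuspend immediately in arginine buffer. A more concentrated stock may need more arginine. Clarify, and save every fraction until you have located Pat1.
6. Measure that day. Dilute just before acquisition, and match the residual arginine in the blank and calibrants.

A clear solution does not prove native folding. Compare oligomer mass, aggregates and, ideally, binding activity with Pat1 that never condensed. Arginine may also weaken real oligomers, so measure at two residual concentrations before assigning a state.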